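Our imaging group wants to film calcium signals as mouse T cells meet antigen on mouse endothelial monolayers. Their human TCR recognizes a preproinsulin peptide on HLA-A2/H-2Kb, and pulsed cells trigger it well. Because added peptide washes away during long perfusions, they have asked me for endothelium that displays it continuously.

I can tether peptide, β2m and heavy chain together, but the familiar recipe could leave us filming nothing. On this chimera, mouse β2m with Y84A, or with the disulfide trap, may fail to trigger competent T cells at all. My first build gets human β2m, unchanged tyrosine 84 and H74L. Which feature rescues signaling remains unresolved, and endothelium with this peptide goes beyond the slim evidence. So I'll measure cytokine release alongside pulsed cells and a matched irrelevant-epitope construct before booking the microscope.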